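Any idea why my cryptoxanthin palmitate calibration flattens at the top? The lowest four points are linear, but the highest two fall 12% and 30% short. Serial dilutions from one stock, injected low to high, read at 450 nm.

My first suspect is solubility, since cryptoxanthin palmitate can drop out of methanol-rich diluent, especially in a chilled tray. Detector saturation is next, particularly if the top peaks exceed roughly 1.5 AU.

Inject half the volume of the top standard. If the area halves, the shortfall is in the vial. Remake the standards with more MTBE, around 50%, and hold them near 20 °C. The top ones also waited longest, so inject a fresh one first and last to check for loss on standing.

If you get clearly more than half the area, the detector is saturating, so use a smaller injection for all standards and samples.

Meanwhile, dilute samples into the range of the four linear points rather than fitting a curve through the bend.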